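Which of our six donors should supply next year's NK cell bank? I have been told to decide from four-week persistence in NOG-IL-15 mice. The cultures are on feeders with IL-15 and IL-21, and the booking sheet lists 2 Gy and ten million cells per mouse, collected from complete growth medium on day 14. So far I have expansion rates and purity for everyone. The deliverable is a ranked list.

The natural approach is to inject straight from culture and rank whatever counts come back. However, activated cells from some donors can cause drastic early weight loss, leaving me ranking survivors. I will wash all six cultures and give each two days without any cytokines, including IL-15, extending towards four if necessary and viability allows. Engraftment should hold. Since 2 Gy is probably excessive, I will give 0.9 Gy four days beforehand. Other groups' findings are mixed, so I will first compare daily weights for each donor against radiation-only mice.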